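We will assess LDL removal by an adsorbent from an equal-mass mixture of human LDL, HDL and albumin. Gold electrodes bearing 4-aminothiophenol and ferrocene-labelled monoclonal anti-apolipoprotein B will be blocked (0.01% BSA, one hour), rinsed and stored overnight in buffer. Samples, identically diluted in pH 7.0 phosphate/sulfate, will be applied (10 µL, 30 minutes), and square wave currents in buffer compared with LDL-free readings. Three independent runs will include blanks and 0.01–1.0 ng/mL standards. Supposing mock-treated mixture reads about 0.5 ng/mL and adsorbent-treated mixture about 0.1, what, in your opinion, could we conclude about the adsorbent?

Let's start with what moves the current. The ferrocene is anchored through the antibody, and when a bulky LDL particle binds, it hinders electron transfer and counterion access, so the peak falls. Both readings lie within our standards, and the mock treatment accounts for losses to tubes and handling.

We should ask whether albumin or HDL could be read as LDL, because the adsorbent might remove those too. Neither albumin nor HDL carries apolipoprotein B, so we are mainly considering nonspecific sticking. In an equal-mass mixture, each is present at roughly 0.5 ng/mL after dilution. Our electrode has already seen 0.01% BSA, which is 100 µg/mL, or about 200,000 times more protein. To explain the drop, these traces would have to suppress the current on a blocked surface about as effectively as the much larger LDL does through specific binding. That is unlikely.

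Could the adsorbent instead modify LDL so that the antibody recognises it differently? Oxidation can alter apolipoprotein B epitopes, but any modified LDL in the starting material goes into both arms. To mimic this result, treatment would have to destroy about four-fifths of the immunoreactivity while leaving the particles in solution, and nothing described suggests such reactive chemistry.

So we can conclude that the adsorbent removed roughly 80% of the LDL under these conditions, leaving about a fifth of the mock-treated concentration. The identical dilution cancels in that ratio, and our three runs will set the uncertainty around it. This shows that LDL is removed in the presence of equal masses of HDL and albumin. To claim that the adsorbent also spares those two, we would need to measure them separately.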